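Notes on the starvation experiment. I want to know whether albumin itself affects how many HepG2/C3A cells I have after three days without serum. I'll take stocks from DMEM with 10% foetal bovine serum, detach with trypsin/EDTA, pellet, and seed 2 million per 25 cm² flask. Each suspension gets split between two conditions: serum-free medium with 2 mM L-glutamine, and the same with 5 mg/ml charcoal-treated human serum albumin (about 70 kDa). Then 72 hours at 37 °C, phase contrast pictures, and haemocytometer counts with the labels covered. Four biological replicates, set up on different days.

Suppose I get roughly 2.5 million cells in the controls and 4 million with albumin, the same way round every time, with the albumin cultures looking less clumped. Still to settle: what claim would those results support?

The obvious reading is that albumin leaves me with about 60% more cells after three days without serum. Splitting each suspension, counting blind and getting the same direction on four separate days would make that convincing.

Could any macromolecule do the same simply by raising oncotic pressure? At 5 mg/ml and 70 kDa, albumin is roughly 70 µM, adding about 0.07 mOsm/kg to a medium of around 300. Cell volume responds to the total osmotic difference across the membrane, and a shift of roughly 0.02% is smaller than ordinary evaporation from a flask would cause. The cells also came from 10% serum, which already supplied a few mg/ml of protein. Oncotic pressure is far too slight to account for an extra 1.5 million cells.

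The obvious reading holds. I would report the paired counts as the net outcome of division and death, and claim that charcoal-treated human albumin at 5 mg/ml increases HepG2/C3A cell number about 1.6-fold over serum-free controls at 72 hours, with visibly less clumping.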